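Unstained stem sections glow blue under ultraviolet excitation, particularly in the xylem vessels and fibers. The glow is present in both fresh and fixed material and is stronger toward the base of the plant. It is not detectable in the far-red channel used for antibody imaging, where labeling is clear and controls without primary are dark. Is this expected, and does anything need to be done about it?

Yes, this is expected, and nothing needs correcting. Lignin fluoresces blue under ultraviolet light, so vessels and fibers glow most, especially in the older, more lignified base of the stem. In grasses, wall-bound ferulate contributes too. Its presence in fresh tissue shows that fixation isn't responsible, and your dark controls show that it isn't contributing to the far-red signal.

Carry on with the same settings and controls, and avoid blue fluorophores for any second antibody. Calcofluor would also overlap with the glow.

It is worth capturing the blue channel as a free anatomical reference for overlays, taking it after the far-red image to limit bleaching. If you want to describe it as lignin in a figure legend, stain a neighboring section with phloroglucinol-HCl, which should turn the same walls red.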